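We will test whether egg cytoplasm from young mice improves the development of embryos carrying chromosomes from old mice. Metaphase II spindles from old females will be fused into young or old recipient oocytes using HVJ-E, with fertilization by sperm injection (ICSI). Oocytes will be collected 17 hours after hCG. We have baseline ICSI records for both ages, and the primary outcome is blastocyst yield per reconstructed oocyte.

Blastocyst yield will be interpreted only after fertilization has been checked. Aspiration and HVJ-E fusion can activate an oocyte, so a recovery hour before ICSI lets some resume meiosis without sperm. Those losses could be mistaken for an effect of cytoplasmic age.

Both arms will therefore receive sperm before reconstruction. We will inject each intact recipient away from its spindle, move it immediately into 2.5 µM cytochalasin B for 5–10 minutes, and remove its spindle. The donor karyoplast will be half exposed to HVJ-E for 40–60 seconds, inserted under the zona, and pressed against the membrane for 3–5 minutes. Fused oocytes will be washed thoroughly.

Normal fertilization will be calculated as zygotes with two pronuclei and a second polar body divided by reconstructed oocytes. It should approach that of same-day ICSI-only controls of each recipient age. Any shortfall will be reported alongside blastocyst yield.

Because laboratories report mixed results with this order, a pilot will compare both orders within sessions at matched time after hCG, with about 80 oocytes each.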